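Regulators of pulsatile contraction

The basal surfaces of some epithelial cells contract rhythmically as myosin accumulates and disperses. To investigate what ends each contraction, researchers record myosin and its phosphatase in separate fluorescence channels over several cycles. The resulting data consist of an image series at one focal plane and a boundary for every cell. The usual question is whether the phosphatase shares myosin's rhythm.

A patch brightens when protein enters the focal plane or gathers from elsewhere within it. In fly follicle cells, phosphatase gathers toward myosin while its basal total stays nearly constant. A mask covering most of the cell thus balances enrichment against depletion and conceals the rhythm.

Place a small square within the brightest medial patch of time-averaged myosin, and keep it fixed relative to the cell. Compare its phosphatase intensity with the whole-cell mean. Cycling confined to the square points to redistribution. Other tissues may differ, so always examine both scales.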